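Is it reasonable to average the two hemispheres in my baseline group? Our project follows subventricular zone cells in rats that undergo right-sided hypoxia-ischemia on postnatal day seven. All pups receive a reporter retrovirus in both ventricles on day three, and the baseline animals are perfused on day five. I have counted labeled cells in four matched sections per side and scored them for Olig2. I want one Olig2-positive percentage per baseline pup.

Yes, combine them. Unequal labeling becomes a concern when virus is delivered shortly after hypoxia-ischemia, because the injured side has probably lost many of the dividing progenitors it would infect. Percentages must then be read against a reduced total. Your baseline pups were injected on day three and perfused on day five, before any injury, so neither hemisphere had lost those cells. Keep your equal sampling. For each pup, add the labeled Olig2-positive cells from both sides, divide by all labeled cells, and multiply by 100. Treat each animal as one observation.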